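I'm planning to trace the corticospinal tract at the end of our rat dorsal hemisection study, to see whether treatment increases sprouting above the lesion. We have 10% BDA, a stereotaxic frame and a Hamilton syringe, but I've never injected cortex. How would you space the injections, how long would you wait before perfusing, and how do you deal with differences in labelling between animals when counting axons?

For a thoracic lesion, I'd make six injections of 0.5 µL per hemisphere into hindlimb sensorimotor cortex and perfuse 14 days later. Check that your BDA is the 10,000 MW form, which is the one for anterograde tracing. A reasonable grid is 0.5, 1.5 and 2.5 mm behind bregma, each at 2 and 3 mm lateral, about 1.5 mm below the cortical surface. For a cervical lesion, target forelimb cortex, roughly 0 to 2 mm ahead of bregma and 2 to 3.5 mm lateral. Injecting one side lets you assess midline crossing, while both sides give you more labelled fibres.

Use a pulled glass tip on the Hamilton if you can, or a 33 gauge needle. Nick the dura, keep the surface moist, inject at about 0.1 µL per minute, and wait two or three minutes before withdrawing slowly. Check that a droplet forms between sites, because blocked tips are easy to miss.

Two weeks usually suffices for thoracic cord, but allow three for low thoracic lesions or large rats. Perfuse with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut at 30 to 40 µm. ABC with nickel DAB shows fine collaterals well, while fluorescent streptavidin is better for co-labelling.

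Labelling can vary severalfold, so normalise each rat to its own labelled axon count in transverse sections of the medullary pyramid, averaged over three sections. Count collaterals crossing a fixed line in the grey matter at set distances above the lesion, and divide by that number. Keep the brainstem from every animal for this. Count blind, stain the groups together, set a minimum labelling threshold beforehand, and treat the rat as your n. Raw pixel intensity depends too much on staining to be reliable.

Run two practice rats through to staining first, and finish behavioural testing before injecting, since the craniotomy can affect performance. If labelling is too sparse, add sites before increasing the volume at each.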